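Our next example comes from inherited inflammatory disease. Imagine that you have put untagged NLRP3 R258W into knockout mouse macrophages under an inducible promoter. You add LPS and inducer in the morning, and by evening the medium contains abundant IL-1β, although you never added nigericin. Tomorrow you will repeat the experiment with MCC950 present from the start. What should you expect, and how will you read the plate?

This cytokine appears because the mutation makes NLRP3 easier to activate. LPS provides the precursor, the inducer provides the sensor, and the sensor assembles an inflammasome without waiting for a second signal.

Now, some of you will remember that certain trigger-free constructs resist MCC950. That happens when an attached scaffold forces NLRP3 into clusters, which probably loosens the closed NACHT conformation that the drug holds. So look at what we expressed. It is untagged. There is no added domain to force the molecules together, and spontaneous activity alone is no reason to predict resistance. R258W remains sensitive to MCC950.

Go ahead, then, with a normal titration. Add 0.1 to 10 micromolar drug half an hour before LPS and inducer, and harvest about eleven hours later. Divide each treated reading by the mutant's own vehicle reading and multiply by one hundred. You should see that percentage fall as the dose rises. With your routine toxicity check in order, you can read the fall as inhibition of mutant NLRP3.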